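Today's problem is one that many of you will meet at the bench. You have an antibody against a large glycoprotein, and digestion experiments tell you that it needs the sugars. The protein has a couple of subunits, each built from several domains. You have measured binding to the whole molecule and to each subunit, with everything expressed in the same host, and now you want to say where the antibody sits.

A domain can bind strongly even though the subunit containing it shows no binding at all. We have too few examples to say how often, but it means that chasing only positive subunits can lose the answer. So run every domain alongside the whole molecule. When one binds, eliminate all its glycosylation sites one at a time, complex as well as oligomannose, and see which losses lower the titration curve. Then make those changes, alone and in combination, in the intact antigen. Until binding falls there too, you have only a lead, because a fragment can offer sugars that the antibody otherwise doesn't need.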